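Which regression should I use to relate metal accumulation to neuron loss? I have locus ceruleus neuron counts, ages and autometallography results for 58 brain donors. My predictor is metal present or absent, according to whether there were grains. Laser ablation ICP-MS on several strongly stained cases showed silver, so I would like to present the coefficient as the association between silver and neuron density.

Fix the predictor before choosing a model, because half or more of your "absent" donors may contain metal, most often silver itself. Grains form only on reactive inorganic deposits. Ablation has a poorer detection limit, but it also sees forms that never stain. Your coefficient currently describes stainability, and adjusting for age will not turn it into a silver coefficient.

Get silver-107, mercury-201 and bismuth-209 maps for all 58, using the same side on adjacent sections. Have someone score them without the stains or neuron counts. Then enter mapped silver and staining as separate variables, alongside age. Keep the donors who have grains but blank maps, as they probably have deposits too slight for ablation.

Even your strongly stained cases may not have silver grains. To find out, treat a spare section with potassium cyanide under your lab's safety protocol and stain again. Silver deposits should dissolve, whereas mercury or bismuth deposits should still develop.

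My "half" is a rough figure from limited material. Check it by reporting the share of your unstained donors that map positive, with a binomial interval.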